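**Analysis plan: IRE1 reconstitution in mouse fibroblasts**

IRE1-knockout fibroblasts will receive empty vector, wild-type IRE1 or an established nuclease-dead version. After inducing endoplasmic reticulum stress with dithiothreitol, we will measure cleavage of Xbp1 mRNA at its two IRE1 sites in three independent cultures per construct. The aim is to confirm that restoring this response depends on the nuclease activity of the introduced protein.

The signal arises when IRE1 itself cuts Xbp1 mRNA. A dead mutant's failure is ambiguous for more distant outcomes, such as migration, which a protein might influence without catalysis. There, one apparently inactive RNase L mutant rescues although the standard dead one fails. Our endpoint is the enzyme's own reaction, so additional inactivating mutations and domain deletions are unnecessary. We will compare the three planned groups and verify similar expression of both proteins. If wild type restores cleavage and the mutant matches vector, we will conclude that nuclease activity is required.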